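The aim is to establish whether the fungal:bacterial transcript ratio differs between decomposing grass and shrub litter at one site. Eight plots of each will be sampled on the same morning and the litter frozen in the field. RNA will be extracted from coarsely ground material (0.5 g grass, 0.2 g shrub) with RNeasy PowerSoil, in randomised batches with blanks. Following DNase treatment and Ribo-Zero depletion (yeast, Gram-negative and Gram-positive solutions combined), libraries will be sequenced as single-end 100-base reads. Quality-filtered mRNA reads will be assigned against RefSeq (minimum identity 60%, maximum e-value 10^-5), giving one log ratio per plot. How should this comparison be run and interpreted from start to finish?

Your workflow will not recover fungal and bacterial transcripts equally, since lysis, rRNA depletion and RefSeq coverage all differ between the groups. However, a bias shared by both litters adds the same constant to every log ratio and drops out of the comparison. Only bias that differs between litters can mislead you.

The likeliest source is one litter holding fungi that are less well represented in RefSeq. To create a twofold difference, fungal recovery relative to bacterial recovery would have to halve in that litter. That is unlikely with translated matching at 60% identity and assignment only to fungi or bacteria, because a read can match a fairly distant relative. Litters at one site should also share many broad decomposer groups. Smaller shifts, roughly tens of percent, remain plausible. Uneven rRNA depletion mainly costs depth, provided you remove the remaining rRNA computationally.

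The different input masses and litter chemistry could also affect extraction. Mass and overall yield cancel within each ratio, though, so this would require selective loss of one group. With the same grinding and bead beating, and clean RNA from both litters, I would expect little effect.

Run the comparison as planned. Check RNA quality and blanks, remove residual rRNA, and search against RefSeq proteins with plants included, discarding plant and ambiguous hits. Calculate log2(fungal reads/bacterial reads) for each plot, then compare the eight grass and eight shrub values with Welch's t-test, or a paired test if the plots are paired. Report the back-transformed difference and its confidence interval, alongside each litter's assigned-read fraction. A clear difference supports a real difference in relative transcript abundance at that site on that morning, while a slight one accompanied by unequal assignment rates deserves caution. The ratios themselves are specific to your method and do not measure biomass or shares of decomposition.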